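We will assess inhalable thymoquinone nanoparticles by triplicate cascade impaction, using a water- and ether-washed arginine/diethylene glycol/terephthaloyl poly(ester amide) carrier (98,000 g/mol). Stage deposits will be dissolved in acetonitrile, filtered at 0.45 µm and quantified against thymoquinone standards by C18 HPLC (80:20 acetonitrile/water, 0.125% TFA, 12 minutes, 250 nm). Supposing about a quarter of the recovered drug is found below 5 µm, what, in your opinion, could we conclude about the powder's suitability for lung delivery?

My first question is whether the 250 nm signal really belongs to thymoquinone, since the carrier's terephthaloyl groups also absorb there. However, washing should remove most monomers and small oligomers, and a 98,000 g/mol polymer is unlikely to elute as a sharp peak at the drug's retention time. Interference would have to be substantial and uneven across stages to move the fraction much. A blank-carrier injection would confirm its absence.

I also wonder about drug lost through incomplete extraction or evaporation, as thymoquinone is somewhat volatile. It dissolves readily in acetonitrile, diffusion distances in nanoparticles are tiny, and impaction is brief. A uniform loss cancels in a fraction of recovered drug, and an ordinary mass balance would reveal a large one.

So I would take the result at face value: a fine particle fraction of about 25% means the powder can be aerosolised into a useful respirable portion, modest but within the range of marketed dry powder inhalers. The other three quarters would mostly stay in the device or deposit in the mouth and throat, depending on which deposits count as recovered. That supports further development for lung delivery with this device and flow rate, while dose adequacy, release and lung tolerability remain to be shown.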